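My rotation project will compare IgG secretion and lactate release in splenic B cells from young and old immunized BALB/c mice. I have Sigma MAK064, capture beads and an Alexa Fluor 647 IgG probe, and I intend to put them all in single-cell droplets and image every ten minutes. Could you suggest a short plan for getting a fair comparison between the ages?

Expect that kit to leave roughly 10–60% of occupied droplets with faded probe and unreadable IgG. Simply dropping them would favour cells with lower lactate release, so also run each sample without kit. For every droplet, calculate the percentage fall in whole-droplet A647 from the first frame to the dimmest later frame. Flag falls above the median plus three standard deviations of occupied, kit-free droplets. Record flagged cells' IgG as unmeasurable rather than zero, keep their lactate, and compare IgG between ages using the kit-free runs.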